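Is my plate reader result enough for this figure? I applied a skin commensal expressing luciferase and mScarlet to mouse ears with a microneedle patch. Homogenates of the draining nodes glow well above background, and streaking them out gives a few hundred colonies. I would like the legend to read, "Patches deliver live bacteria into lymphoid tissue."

Not yet, because both readouts pool the node's interior with its capsule and attached lymphatics. Bacteria stuck on the outside can produce light and hundreds of colonies, even after rinsing. Keep culturing, but reserve other nodes, untrimmed, for sectioning at several depths. Stain B220, CD3 and nuclei, then scan complete sections at about 40×, including the edges. Score every intact bacterium as lying in surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Your legend needs bacteria in those last two compartments as well as positive cultures.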